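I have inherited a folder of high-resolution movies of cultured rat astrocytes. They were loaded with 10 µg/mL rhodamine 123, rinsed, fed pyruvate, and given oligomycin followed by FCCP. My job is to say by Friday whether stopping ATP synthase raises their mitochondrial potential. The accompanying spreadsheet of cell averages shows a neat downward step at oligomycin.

A quick yes could mistake dimmer mitochondria for stronger polarization. Cell averages assume constant quenched mitochondrial light, which oligomycin can reduce in insulinoma cells. I don't know whether astrocytes share this, so I'll check.

I'll spatially high-pass the frames and use their maximum projection over time to locate nuclear regions that mitochondria never cross. Their unfiltered, background-subtracted intensity, relative to baseline, will track cytosolic dye and should rise with FCCP. If it drops with oligomycin, I can report hyperpolarization. If only the cell averages and filtered mitochondrial trace drop, I cannot.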